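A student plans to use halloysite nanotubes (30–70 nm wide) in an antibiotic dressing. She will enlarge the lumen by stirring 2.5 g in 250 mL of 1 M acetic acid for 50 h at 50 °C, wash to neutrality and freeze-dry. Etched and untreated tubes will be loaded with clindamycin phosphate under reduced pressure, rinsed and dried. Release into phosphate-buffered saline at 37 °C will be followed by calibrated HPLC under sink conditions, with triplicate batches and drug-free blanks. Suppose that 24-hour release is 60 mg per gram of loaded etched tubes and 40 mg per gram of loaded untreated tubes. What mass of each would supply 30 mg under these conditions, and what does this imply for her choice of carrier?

Let's imagine the dressing disappoints despite clean blanks and good calibration, and work backwards. One step those controls can't see is the rinse, since drug dried on the outside reaches the HPLC just as lumen drug does. To erase the advantage, surface residue would have to supply an extra 20 mg per gram on the etched tubes. That is unlikely for a water-soluble drug rinsed identically from both, and it would still count as drug delivered. It would mainly change how fast the dose arrives.

Could we be missing drug that hydrolyses to clindamycin? We would need to lose a third of it from the untreated samples alone, whereas the ester should be fairly stable for a day in enzyme-free buffer. It does need activation by tissue phosphatases, but that applies to both carriers.

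Our figures are already per gram of loaded material, so we divide directly: 30/60 gives 0.50 g of etched tubes, and 30/40 gives 0.75 g of untreated tubes. Etched tubes supply the same 24-hour dose of clindamycin phosphate with a third less material, making them the better choice on carrier mass. The early release points will tell us whether they also deliver it gradually enough for her dressing.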